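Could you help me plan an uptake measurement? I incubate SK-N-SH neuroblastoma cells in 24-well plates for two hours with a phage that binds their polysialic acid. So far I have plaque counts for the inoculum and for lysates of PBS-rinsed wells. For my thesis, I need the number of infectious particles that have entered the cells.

Lysate plaques include surface phage, which can greatly outnumber internal phage but can be displaced by soluble receptor. Acid may strip incompletely and damage cells, while proteases inactivate this phage only partly.

Rinse twice with medium, then give three five-minute incubations at 37 °C in fresh medium containing 1 mg/mL polysialic acid. Wash five times with PBS and harvest. Lyse one sample and leave an identically treated sample intact. Internalized plaque-forming units (PFU) equal lysed PFU minus unlysed PFU. Trust that difference only when the unlysed count is comparatively small.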